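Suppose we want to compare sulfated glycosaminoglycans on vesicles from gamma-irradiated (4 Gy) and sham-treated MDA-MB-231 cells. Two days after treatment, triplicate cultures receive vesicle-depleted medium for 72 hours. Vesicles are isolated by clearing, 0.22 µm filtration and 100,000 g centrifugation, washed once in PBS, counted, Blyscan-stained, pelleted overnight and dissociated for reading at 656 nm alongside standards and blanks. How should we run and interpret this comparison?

Blyscan uses the cationic dye dimethylmethylene blue, which precipitates with sulfated glycosaminoglycans under acidic conditions. Dye released from the pellet reports how much was bound.

DNA is also a polyanion, and irradiation can increase its association with vesicles, so could it inflate the treated signal? It would have to bind dye comparably to the glycosaminoglycan present. The acidic reagent strongly favours sulfated chains, and vesicle DNA is typically in the nanogram range, roughly, whereas the assay works with around a microgram of glycosaminoglycan. For readings well within the standard curve, DNA is unlikely to change the comparison.

Run the assay as planned, using equal particle numbers from each culture and enough material to fall within that curve. Process samples, standards and blanks together, including unconditioned medium carried through the isolation. Subtract the blank, convert absorbance to micrograms, and report the amount per particle, treating the three cultures as replicates. A consistently higher or lower value after 4 Gy indicates correspondingly more or less vesicle-associated sulfated glycosaminoglycan.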